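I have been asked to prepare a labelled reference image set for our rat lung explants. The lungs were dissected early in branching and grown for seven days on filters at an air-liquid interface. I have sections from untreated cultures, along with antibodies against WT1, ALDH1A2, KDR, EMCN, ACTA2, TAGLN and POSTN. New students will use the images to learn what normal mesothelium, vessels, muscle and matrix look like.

I shouldn't define normal as having a stained mesothelial rim. In E12.5 mouse lungs cultured this long, WT1, ALDH1A2 and KDR can depart from their embryonic patterns without any treatment, while EMCN, ACTA2, TAGLN and POSTN hold up. That evidence is thin and may not transfer to rat, so I'll stain several independent cultures beside uncultured rat lung and keep only markers that reproducibly label the right structures. Unless WT1 or ALDH1A2 passes, my captions will say that mesothelium is not assessable, even facing the air, and that an unstained edge doesn't indicate a defect.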